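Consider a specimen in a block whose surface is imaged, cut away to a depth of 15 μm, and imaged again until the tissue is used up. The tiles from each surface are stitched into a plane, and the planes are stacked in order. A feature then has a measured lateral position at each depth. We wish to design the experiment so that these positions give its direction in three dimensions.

Every measured position is the sum of a true position and an offset shared by everything in that plane. For plane i, write x_i = X_i + d_i. Between two planes,

x_i − x_j = (X_i − X_j) + (d_i − d_j).

The first term is anatomy and the second is drift. Tissue reveals only their sum, so neither direct stacking nor registration on tissue can separate them. Small steps also add up: 2 μm per cut becomes 200 μm after 100 cuts, a false tilt of arctan(200/1500), or nearly 8°.

We therefore need objects for which the first term vanishes. Spheres qualify, since their cross-sections have the same lateral centre at all depths. For a sphere b,

x_bi − x_bj = d_i − d_j + noise.

Each sphere must span several cuts, so we embed fluorescent agarose beads about 90 μm across around the specimen. A few hundred per plane average down the noise. We segment them, fit radially symmetric profiles for centre, radius and centre uncertainty σ, and exclude poor fits and implausible sizes. Because adjacent planes differ little, nearest-neighbour matching identifies beads occurring in two or more physical sections.

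Each match leaves a residual r = (x_bi − x_bj) − (d_i − d_j). For independent centre errors, its variance is σ_bi² + σ_bj². Weighting by inverse variance gives

S = Σr²/(σ_bi² + σ_bj²).

Adding a constant to every offset leaves S unchanged, so we set one offset to zero. Setting the remaining derivatives to zero yields a linear system for all the others. The same argument applies to y, and the true y–z tilt is arctan[(Δy − Δd_y)/Δz].

The model predicts that beads omitted from the fit will have no systematic lean once corrected, which provides a test. Drifts of a few hundred microns, mainly along one axis, are known from only one instrument, so plot your own offsets and uncertainties against depth and compare them with the cutting direction.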